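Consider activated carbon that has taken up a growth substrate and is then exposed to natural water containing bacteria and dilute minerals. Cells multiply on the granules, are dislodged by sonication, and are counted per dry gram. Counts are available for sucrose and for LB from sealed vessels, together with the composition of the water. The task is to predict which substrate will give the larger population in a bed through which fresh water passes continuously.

Cell counts reflect whichever resource runs out first. For nutrient concentration c and dry mass m, a sealed volume V supplies cV/m, so mineral-bearing LB wins. Flow Q supplies cQt/m, which grows with time t. At molar C:N:P of 100:10:1, 10 mg substrate carbon requires approximately 1.2 mg nitrogen and 0.26 mg phosphorus. When eight days' supply per gram meets both, retained substrate matters most. Choose strongly adsorbed sucrose, 24 mg/g, which can give severalfold more biofilm, peaking temporarily around day eight. Only one groundwater supports this, so verify in small flowing beds.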